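Two bands on a gel ordinarily identify a Listeria isolate as belonging to the serotype 1/2b group. Yet certain strains of other serotypes, having lost or gained marker genes, produce the same pair. The key works for common clones, but overcounts 1/2b among unfamiliar ones.

Markers of myelin-forming cells also travel badly. When rat fat stromal cells are reprogrammed toward that fate, several such markers are already present before treatment, and counting them overstates conversion. In each case a sign that distinguished the candidates first examined stops being exclusive among new ones.

Try the following exercise.

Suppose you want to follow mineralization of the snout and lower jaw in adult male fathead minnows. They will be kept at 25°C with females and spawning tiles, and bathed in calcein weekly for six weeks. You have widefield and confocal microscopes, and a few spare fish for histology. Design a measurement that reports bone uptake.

The solution starts by noticing that a familiar label is entering unfamiliar territory, where other structures may accept it. Calcein corresponds to the bands, and bone to the genuine serotype. Candidates for the impostor are the keratinized tubercles on a breeding male's snout and chin. If they stain, bone uptake will be overestimated, and breeding condition may be read as skeletal change.

There is good reason for suspicion. On the zebrafish lower jaw, calcein stains the dead caps of breeding tubercles. The signal goes within a day when caps are shed and comes back after 7–14 days. Neither the staining nor that timetable can be assumed for minnows.

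First, therefore, cryosection stained spare males and see whether dye lies in the epidermis. If it does, collect confocal stacks and mask the skin before projection. Where bone lies too deep for that, use widefield regions clear of every tubercle position recorded over the six weeks, leaving a margin for glow.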